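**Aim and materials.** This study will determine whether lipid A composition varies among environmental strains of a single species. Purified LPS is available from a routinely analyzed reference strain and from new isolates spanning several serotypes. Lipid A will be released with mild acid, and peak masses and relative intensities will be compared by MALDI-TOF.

**Acceptance of spectra.** Cleavage will be verified for each strain, because a uniform protocol may leave some largely intact while still yielding convincing spectra. Existing evidence is too limited to predict failures from serotype.

Pilot portions, including the reference, will receive 1% acetic acid and 1% SDS at 100°C for one hour. Silver-stained gels will compare equal treated and untreated loads. Any remaining ladder must be fainter than a tenfold-diluted untreated control, indicating roughly 90% cleavage. For rough LPS, we will follow the intact band.

**Resistant strains.** Both reagents will increase to 2% and, if required, 4%, with hourly gel samples over four hours at each level. Each main sample will receive its mildest effective treatment. Escalated results will require confirmation from independent LPS hydrolyzed in 1 M acetic acid at 100°C for 1.5 to 4 hours.

**Interpretation.** The reference will also undergo the stronger treatment to reveal chemical losses of phosphate, aminoarabinose or acyl chains before differences are attributed to biology. Conditions will be reported by strain.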